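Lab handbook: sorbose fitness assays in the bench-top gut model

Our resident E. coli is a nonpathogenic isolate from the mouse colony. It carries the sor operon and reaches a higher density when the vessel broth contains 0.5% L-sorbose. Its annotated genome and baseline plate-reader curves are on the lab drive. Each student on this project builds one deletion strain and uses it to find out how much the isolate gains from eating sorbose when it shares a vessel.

1. Delete sorE in frame, after checking the genome for possible substitutes. This is the decision on which the assay depends. Removing the transporter components sorAM can leave cells growing on sorbose, probably because other phosphotransferase systems admit it, and that can conceal most or all of the benefit. Sorbose-1-phosphate still needs the reductase SorE whichever transporter delivers it. Avoid sorD, whose product has a counterpart in sorbitol metabolism.

2. Wash the mutant and incubate it for 72 hours with sorbose as the sole carbon source, beside parent and no-carbon controls. Washing removes leftover nutrients, and the long wait catches growth that an overnight reading misses. Support for this target is narrow, so verify the block in our isolate.

3. Record broth curves for each strain with and without sorbose, and divide the area under the first by the area under the second. This exposes bias in either direction. For the mutant, a value within replicate scatter of one suggests a clean block. A higher value, particularly with falling pH, points to residual feeding. A lower value shows inhibition, plausibly from accumulated sugar phosphate.

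4. If you see inhibition, run a sorbose dilution series. Look for a dose that still benefits the parent without slowing the mutant, because harm to the mutant inflates the apparent value of the food.

5. Check that glucose growth is normal and that a supplied copy of sorE restores sorbose growth. These controls tie the defect to the intended gene.

6. Mix mutant and parent in vessel broth with and without sorbose, making sure both have another carbon source. Divide the final mutant-to-parent ratio by the initial one to correct for uneven mixing. This index should stay near one without sorbose.

7. If no dose avoids inhibition, describe the outcome as both lost nutrition and sugar sensitivity, since the competition cannot separate them.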